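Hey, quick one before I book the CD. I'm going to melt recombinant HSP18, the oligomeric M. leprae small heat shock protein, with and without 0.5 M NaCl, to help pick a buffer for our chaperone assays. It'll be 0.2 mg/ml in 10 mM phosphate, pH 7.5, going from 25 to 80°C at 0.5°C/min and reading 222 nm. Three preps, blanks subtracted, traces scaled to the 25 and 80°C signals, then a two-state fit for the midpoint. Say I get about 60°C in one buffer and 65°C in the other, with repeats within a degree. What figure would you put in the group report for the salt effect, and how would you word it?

The signal at 222 nm follows overall secondary structure, so your fit essentially locates the temperature where half the observed change has happened. An oligomer like HSP18 could well dissociate or pass through intermediates on the way, which would matter if you wanted an unfolding enthalpy or free energy. It matters very little for comparing midpoints. As long as each trace has one main transition that the fit follows, you'd get nearly the same gap by reading the halfway points off by eye. Protein concentration and scan rate are matched, and 5°C is well beyond your scatter of a degree or less.

So I'd report about 5°C and call it a shift in apparent melting midpoint. Assuming the salt sample is the higher one, I'd write:

"Adding 0.5 M NaCl raised the apparent thermal unfolding midpoint of HSP18 by about 5°C, from 60 to 65°C (CD at 222 nm, 0.2 mg/ml, 10 mM phosphate, pH 7.5, 0.5°C/min). Midpoints came from two-state fits to traces normalized at 25 and 80°C, and three preparations agreed within 1°C."

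If the salt sample is the lower one, write "lowered" and swap the numbers. Put in the actual means and standard deviations, and show the overlaid curves. Both midpoints are far above an assay run at 25 to 43°C, so either buffer is fine on that score, and you can let chaperone activity decide between them.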